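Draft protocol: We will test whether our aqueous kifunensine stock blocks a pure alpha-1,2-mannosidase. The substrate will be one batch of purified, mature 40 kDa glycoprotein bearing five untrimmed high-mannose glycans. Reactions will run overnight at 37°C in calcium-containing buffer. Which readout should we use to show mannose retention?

Comments: Solvent inhibition is the customary concern, but this stock is made in water.

A gel would identify the product by size alone, which fails wherever two possible changes weigh about the same. In cells given prolonged kifunensine, overexpressed EDEM1 runs high even after losing its N-glycans, perhaps because an uncut signal sequence mimics extra mannose.

That ambiguity depends on the polypeptide being able to differ between samples. Here every tube receives the same mature chain, with no signal sequence left and no cells to modify it. A simple mobility comparison is sound.

1. Prepare substrate alone, substrate with enzyme, and substrate with enzyme and inhibitor.
2. Incubate, then resolve them side by side by SDS-PAGE and stain.
3. Score mannose as retained if kifunensine prevents the enzyme's downward shift.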